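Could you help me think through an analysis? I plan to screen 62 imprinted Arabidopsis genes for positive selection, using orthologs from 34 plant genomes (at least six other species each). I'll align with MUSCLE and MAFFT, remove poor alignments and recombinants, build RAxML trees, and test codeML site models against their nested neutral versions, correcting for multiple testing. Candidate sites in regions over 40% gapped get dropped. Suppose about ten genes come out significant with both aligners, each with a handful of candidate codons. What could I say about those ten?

I start with what codeML responds to: codons where amino acid changes outpace the gene's estimated synonymous rate. Without positive selection, I would expect the selection models to fit little better than their nested nulls, leaving few or no genes after correction. So what else could produce ten?

I wonder first about the model itself. It draws each site's dN/dS from a simple distribution and assumes one synonymous rate across sites. A poorly fitting beta distribution can make M8 beat M7 merely by accommodating neutral sites, and mutational hotspots can mimic selection. However, these errors must lift sites above one against a background of mostly purifying selection, strongly enough to survive correction. That could explain a marginal gene or two, but is unlikely to explain all ten. Agreement from M2a versus M1a, or M8 versus M8a, would help separate the strong cases.

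Misaligned codons also look like rapid replacement. Requiring both aligners and removing poor alignments, recombinants and gappy candidates addresses much of that. Since dropping sites afterwards leaves the likelihood test unchanged, I would check that each gene retains well-aligned candidates.

I would say these ten genes show statistical evidence of positive selection at a small subset of codons across the sampled plant lineages, with the individual codons being less certain than the gene-level results. Site models do not place that selection in Arabidopsis or attribute it to imprinting, and claiming enrichment would require matched non-imprinted genes. As candidates for adaptive protein evolution, the ten stand.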